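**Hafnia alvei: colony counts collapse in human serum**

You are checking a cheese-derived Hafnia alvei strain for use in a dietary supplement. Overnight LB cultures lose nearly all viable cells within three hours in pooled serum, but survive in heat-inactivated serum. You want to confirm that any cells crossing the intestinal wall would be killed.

Most people would repeat the run from fresh LB, but that only confirms how LB-grown cells behave. Some E. coli that die after LB growth multiply in serum after growth in minimal medium, and Hafnia, a relative, needs checking too.

Grow it in parallel in LB and M9 with 0.4% glucose, wash, and assay immediately. Divide final by starting counts and judge safety on the highest ratio. Where possible, confirm with uncultured fecal cells from mice carrying only this strain. Limited mouse evidence suggests that gut cells resemble minimal-medium cultures.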